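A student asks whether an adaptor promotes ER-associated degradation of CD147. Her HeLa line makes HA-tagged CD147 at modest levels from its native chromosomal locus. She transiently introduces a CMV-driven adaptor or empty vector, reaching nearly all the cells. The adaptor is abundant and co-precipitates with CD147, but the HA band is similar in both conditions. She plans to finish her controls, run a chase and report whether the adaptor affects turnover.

Question 1. Does she need to redesign substrate expression before interpreting the blot?

No. That need arises when a transfected substrate, typically driven by CMV, is so abundant that it probably overwhelms the cell's ubiquitination and extraction factors. It can then remain stable while bound to a functional effector, and the remedy is a weaker substrate promoter. Her CD147 comes from its own locus at modest levels, so there is no plasmid-driven substrate excess to remove. CMV drives only the adaptor, which is acceptable. She should proceed with her present cells and construct.

Question 2. How should she complete the measurement?

She should test a range of adaptor doses, making up total DNA with empty vector. Loss seen only at the highest dose deserves caution, since surplus effector can attack proteins it ordinarily spares.

At each dose, she should quantify CD147 and an unrelated, unaffected control protein within the blot's linear range. The fraction remaining is (CD147 with adaptor / CD147 without) divided by the corresponding control ratio. A value near one indicates little change in abundance. A known sensitive substrate, examined in parallel, establishes that the adaptor is active.

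Finally, she should pulse-label cells with and without adaptor and recover HA-tagged protein at several chase times, counting both immature and mature forms. This is necessary because an existing surface pool can persist while newly made molecules are destroyed.

Question 3. What may she conclude if the chase curves match and the positive control is degraded?

She may take the result at face value: the adaptor associates with CD147 but does not detectably accelerate its degradation under these conditions. Binding alone never guaranteed destruction. Replacing the native promoter would address an overload that her experiment did not create, so she can report the negative finding.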